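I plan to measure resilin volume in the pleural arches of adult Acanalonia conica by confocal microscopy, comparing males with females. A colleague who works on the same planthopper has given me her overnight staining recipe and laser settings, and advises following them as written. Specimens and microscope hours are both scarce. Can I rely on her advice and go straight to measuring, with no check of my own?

Rely on staining, but check before measuring volumes. Cuticle in these arches glows blue at 405 nm, so blue alone cannot identify resilin, whereas Acridine Orange outlines it in your species. Photograph each arch under wide-field ultraviolet, then stain overnight at 0.01 mg/ml in PBS with 1% Triton X-100. After clearing, image dye at 488 nm (collecting 520–580 nm) and cuticle at 405 nm (collecting 410–465 nm). Background can reach the dye channel, so scan an unstained arch with identical mountant and settings. Measure the stained regions that clearly exceed that background and match your photographs.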